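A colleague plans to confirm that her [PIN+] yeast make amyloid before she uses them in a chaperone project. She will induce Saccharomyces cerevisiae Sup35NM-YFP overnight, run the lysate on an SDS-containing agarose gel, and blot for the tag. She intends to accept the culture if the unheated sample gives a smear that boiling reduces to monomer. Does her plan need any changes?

Her criterion suits this protein. It can fail with an unfamiliar prion domain, as it does with YFP fusions of Ogataea methanolica Sup35, whose polymers partly withstand boiling and, for the N domain, enter the gel only once boiled. With an uncharacterized construct, I would therefore count a smear in either lane and seek support in cells. But she is using S. cerevisiae Sup35NM, whose polymers are known to migrate without heating and to dissolve when boiled. She should go ahead as planned and require an unheated smear that collapses to monomer.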